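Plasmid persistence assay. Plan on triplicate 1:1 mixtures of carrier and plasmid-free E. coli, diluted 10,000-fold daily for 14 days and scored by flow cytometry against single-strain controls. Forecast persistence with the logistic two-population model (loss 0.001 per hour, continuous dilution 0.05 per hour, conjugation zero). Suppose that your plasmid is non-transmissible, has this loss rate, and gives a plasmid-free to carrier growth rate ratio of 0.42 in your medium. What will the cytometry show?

Let's start with the direction of selection. Plasmid-free cells grow at 0.42 times the carrier rate, so carriers have a large advantage. A 10,000-fold dilution allows about 13 population doublings. From a 1:1 start, carriers manage roughly 14 while plasmid-free cells manage six, leaving us around 99% carriers after one cycle.

Could treating daily dilution as continuous mislead us? Our transfers amount to about 0.38 per hour, well above the model's 0.05, so its timing will be off. But dilution removes both types equally, and there is no density-dependent conjugation to misrepresent. Loss is at most about 0.024 per day, against selection of roughly five natural-log units per day. We would need an error of about two hundredfold to reverse persistence.

Now we take the medium and handling. If an antibiotic supplies the advantage, carriers might inactivate it, but we renew the medium daily, and the advantage would have to almost vanish. Pipetting should carry thousands of cells or more, so chance loss is negligible. Stationary phase and dilution for cytometry might leave a few dim carriers or doublets, which our single-strain controls and gating should keep to a small error.

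So we expect carriers to rise from 50% to roughly 99% within one or two days and stay there through day 14 in all three cultures. Segregation will sustain a plasmid-free fraction of roughly 1% or less, possibly indistinguishable from background. The model's forecast of persistence holds, through selection alone.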